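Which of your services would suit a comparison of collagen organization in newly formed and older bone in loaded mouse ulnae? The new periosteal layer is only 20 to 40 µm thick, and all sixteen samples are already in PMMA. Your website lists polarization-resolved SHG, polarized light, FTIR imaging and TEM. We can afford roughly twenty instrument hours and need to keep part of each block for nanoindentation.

I'd use polarization-resolved SHG, with a quick polarized light survey first. Its submicron lateral resolution comfortably resolves a 20 to 40 µm layer, and it gives you collagen direction within the image plane and a measure of alignment. It also works in backward detection on a polished PMMA block, so you can indent the very regions you imaged.

Cut each ulna transversely at the same anatomical level, where the loading response is strongest, usually at or just distal to the midshaft. Polish to indentation quality, finishing at about 0.05 µm. If you can spare it, grind a slice from the opposing face to about 100 µm for polarized light, keeping thickness consistent because it affects brightness.

I'd allow two hours for that survey, three for a pilot on two blocks, twelve for the main run at 45 minutes each, and three for repeats. Check when booking whether preparation and analysis are charged separately.

Start at around 880 nm with an objective of NA 0.8 or higher and 12 to 18 polarization angles over 180 degrees. Take three or four anatomically matched fields per bone, each spanning new and old tissue. Stay a few microns below the surface, since depth distorts polarization, and keep power low to protect the indentation sites. Calcein or alizarin labels, if given, will define the boundary. Compare orientation spread and alignment within each bone, treating the animal as the replicate and scoring woven and lamellar bone separately. Fibrils running along the shaft look dim in cross section, so try a longitudinal offcut in the pilot if axial alignment matters.

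Polarized light alone is the cheaper choice if you only need to distinguish woven from lamellar bone. FTIR is better for mineral and matrix chemistry, but would give only a few independent measurements across your layer. TEM is worthwhile on one or two offcuts if you need fibril detail, though sixteen samples would exceed your budget.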